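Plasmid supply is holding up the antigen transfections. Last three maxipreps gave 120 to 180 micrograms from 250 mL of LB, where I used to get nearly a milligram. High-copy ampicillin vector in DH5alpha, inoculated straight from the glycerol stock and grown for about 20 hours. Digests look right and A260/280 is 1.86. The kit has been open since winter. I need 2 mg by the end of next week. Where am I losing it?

Most likely you're losing plasmid in the culture. Beta-lactamase clears ampicillin within hours, so a direct glycerol inoculum grown for 20 hours lets plasmid-free cells take over. Next come tired lysis buffer and DNA lost at precipitation.

1. Streak onto fresh carbenicillin plates (100 µg/mL) today, and retransform from a verified prep in parallel. Grow a single colony for 8 hours, dilute 1:1000 into 250 mL of LB with carbenicillin in a 1 to 2 L flask, and harvest at 14 to 16 hours. Fresh ampicillin will do if necessary.
2. Miniprep 2 mL with a different kit before the maxi. Around 6 to 10 µg is healthy, while 1 to 2 µg implicates the culture. A good miniprep followed by a poor maxi implicates the kit or handling.
3. Replace the lysis buffer, since it absorbs CO2 once opened. For most kits, that's fresh 200 mM NaOH with 1% SDS.
4. If your kit uses isopropanol precipitation, measure DNA before and after, because the glassy pellet is easily poured away. Keep the supernatant until you know the yield.

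Grow three or four flasks to cover 2 mg, and process one first while freezing the other pellets. If that yield is still poor, borrow a fresh kit or order a rush commercial prep by Monday.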